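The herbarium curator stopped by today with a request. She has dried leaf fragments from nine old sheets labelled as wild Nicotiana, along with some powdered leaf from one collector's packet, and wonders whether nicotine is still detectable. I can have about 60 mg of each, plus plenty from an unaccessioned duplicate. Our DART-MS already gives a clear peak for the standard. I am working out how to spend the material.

Above all, I must shut each portion inside a filter-paper cone. Gripped bare in forceps, these leaves could char and crumble into the inlet, fouling it just as powder would and lending one specimen's nicotine to the next. Paper holds the debris while nicotine escapes.

Gloved, I'll fold a 7 cm cellulose disc (qualitative, 80 g/m²) into quarters, tuck 10 mg into the point and clamp it by pressure alone. A height stop will keep that point on the gas axis in a 3 cm source-to-inlet gap, with the holder clear.

I'll try positive mode, 3 L/min helium, 350 °C and a 50 V grid for 30 seconds. The powder needs 20 mg, 200 °C and 350 V. These conditions are unproven for aged specimens, so I'll adjust height and heat on the duplicate until three repeats exceed signal-to-noise 3, staying within 400 °C and one minute.

I'll blank each setting with empty paper, then reblank and inspect for particles and scorching after strong hits. Wrapping can hide faint signals, so a negative won't prove absence.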